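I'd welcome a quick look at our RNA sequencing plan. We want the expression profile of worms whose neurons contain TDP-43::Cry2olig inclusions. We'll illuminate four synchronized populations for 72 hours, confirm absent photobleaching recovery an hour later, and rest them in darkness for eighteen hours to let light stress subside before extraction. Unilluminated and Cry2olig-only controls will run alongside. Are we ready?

You're classifying something at one hour and relying on that label many hours later. Whatever changes sluggishly will pass such a test as unchanging. Enzymologists meet this with inhibitors that seem reversible after an hour's incubation but prove irreversible after twelve, probably because the permanent bond takes that long to form.

For you, the hidden change would run towards reversal. You could sequence recovering worms and publish their profile as that of animals bearing inclusions.

Even inclusions that show no photobleaching recovery at six hours can dissolve after roughly twelve hours of darkness, and the fusion eventually appears mainly nuclear again. Experience differs among labs, so test this before paying for libraries. Count inclusions in separate groups at lights-off and after 1, 6, 12, 16 and 24 hours. Shorten the rest to a period when nearly all remain, provisionally under six hours, and image siblings at harvest. Use your illuminated Cry2olig-only animals to account for light stress.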